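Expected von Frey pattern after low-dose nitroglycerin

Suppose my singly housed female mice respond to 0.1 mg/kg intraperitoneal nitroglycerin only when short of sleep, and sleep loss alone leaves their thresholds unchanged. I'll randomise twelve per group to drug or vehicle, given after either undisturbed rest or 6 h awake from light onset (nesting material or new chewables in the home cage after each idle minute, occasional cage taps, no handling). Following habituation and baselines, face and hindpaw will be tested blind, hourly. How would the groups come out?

The detail to weigh is how the mice are kept awake, since stress can itself sensitise them to nitroglycerin. That would require a substantial stressor, such as repeated restraint. Six hours of nesting material, chewables and occasional taps in the home cage, without handling, is mild and unlikely to prime them independently of sleep loss.

Only the sleep-deprived nitroglycerin group should therefore develop allodynia. Expect its facial and probably hindpaw thresholds to fall within roughly one to two hours, then recover over the following hours. Both vehicle groups and the rested nitroglycerin group should stay near baseline, giving a sleep-by-drug interaction that is clearest around the peak response.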